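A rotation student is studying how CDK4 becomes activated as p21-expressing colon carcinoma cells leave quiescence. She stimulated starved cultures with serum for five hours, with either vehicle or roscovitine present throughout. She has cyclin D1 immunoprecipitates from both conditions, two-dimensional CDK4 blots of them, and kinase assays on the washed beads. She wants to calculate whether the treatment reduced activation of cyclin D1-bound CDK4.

A hasty comparison of raw kinase signals would confuse recovering less CDK4 with recovering less active CDK4. The calculation must separate the two, starting from what the beads contain.

1. Identify the captured pools. A cyclin D1 antibody collects p21-bound CDK4, in amount B, and p21-free CDK4, in amount F. Recovery is R = B + F.

2. Write down the measured quantity. If the pools have T172-phosphorylated fractions b and f, the overall fraction is P = (bB + fF)/R.

3. Ask whether one pool could mask a change in the other. This is the concern with palbociclib, which binds CDK4 and apparently leaves the active complexes p21-free. Then b falls while P holds, even though pRb phosphorylation is suppressed in the cells. That situation calls for separate p21 and cyclin precipitations.

4. Check the treatment. These cultures received roscovitine throughout stimulation. Sustained CDK2 inhibition in p21-expressing cells lowers T172 phosphorylation in the cyclin-bound pool as a whole. Washing away an inhibitor cannot restore a phosphate that was never added. The ordinary cyclin D1 readout therefore answers her question, and she can use the samples she has.

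5. Measure P. On an unsaturated two-dimensional blot, divide the most acidic CDK4 form, which carries phospho-T172, by the sum of all CDK4 forms.

6. Measure activity per enzyme. Subtract the assay background from the kinase signal K, then calculate A = K/R, using CDK4 recovered from the same precipitate.

7. Compare conditions. Calculate P(treated)/P(vehicle) and A(treated)/A(vehicle), and report R alongside them so that any change in the amount of complex stays visible.

If both ratios are reproducibly below one, she can conclude that roscovitine reduced activation of cyclin D1-bound CDK4. This does not imply that the compound acted directly on CDK4.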